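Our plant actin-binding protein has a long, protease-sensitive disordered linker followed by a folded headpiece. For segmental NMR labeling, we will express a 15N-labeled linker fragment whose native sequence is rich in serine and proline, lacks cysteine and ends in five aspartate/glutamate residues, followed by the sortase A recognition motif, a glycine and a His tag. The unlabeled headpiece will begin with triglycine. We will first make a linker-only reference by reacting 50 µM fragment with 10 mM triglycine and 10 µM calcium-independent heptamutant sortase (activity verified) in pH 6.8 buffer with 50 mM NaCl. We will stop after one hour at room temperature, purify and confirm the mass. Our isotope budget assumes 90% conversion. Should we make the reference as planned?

The usual concern with sortase is reversibility, but a 200-fold excess of triglycine should drive the equilibrium well past 90% and outcompete hydrolysis. At pH 6.8 only part of its amine is unprotonated, yet that still leaves several hundred micromolar or more. The heptamutant needs no calcium. Proteolysis is limited by the short incubation, and the mass check would reveal clipping.

That leaves speed. Reaching 90% requires only 4.5 turnovers per enzyme, which sounds easy. However, sortase binds its motif weakly, so at 50 µM it is probably far from saturation, and conversion depends directly on how well it recognizes this particular substrate. The budget needs a half-time of about 18 minutes. A rate just threefold below that would give roughly 54% in an hour.

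Verified activity shows that the enzyme works, but does not establish that rate on this fragment. A disordered linker should leave the motif exposed, and the following glycine and tag are suitable. The unusual feature is the run of five acidic residues directly before the motif. These will be charged at pH 6.8 and only modestly screened in 50 mM NaCl, right where the enzyme must bind. They could impair productive binding, and excess triglycine cannot rescue slow formation of the acyl-enzyme intermediate. The penalty is unmeasured, but nothing stated excludes it.

Confirming the purified product's mass would not protect the budget, because a low-yield reaction gives the same correct mass after the label has been spent.

I would therefore hold the labeled preparation and first run a small time course on unlabeled fragment under the planned conditions. Quantify substrate and product in the unpurified mixture by HPLC absorbance, since losing the His tag may change ionization. Commit isotope once conversion reaches about 90% with the linker intact, inserting a short neutral spacer before the motif if the present construct falls short.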